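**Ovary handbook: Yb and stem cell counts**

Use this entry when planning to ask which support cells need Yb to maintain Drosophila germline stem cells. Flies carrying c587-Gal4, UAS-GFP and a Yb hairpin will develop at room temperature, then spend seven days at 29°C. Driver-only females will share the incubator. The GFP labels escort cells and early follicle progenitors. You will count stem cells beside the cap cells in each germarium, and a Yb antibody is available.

1. Stain both genotypes for Yb before and after warming. In these germaria, this treatment leaves Yb essentially undetectable in escort cells and in GFP-negative cap cells, so GFP understates the knockdown.

2. Identify both types by position, shape and the PZ1444 marker, because these are independent of Gal4.

3. Compare each type with the same type in controls. Control staining must clearly exceed background to reveal a loss.

4. Count reductions at either time. Since both types support stem cells, attribute stem cell loss to one or more of the depleted types.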